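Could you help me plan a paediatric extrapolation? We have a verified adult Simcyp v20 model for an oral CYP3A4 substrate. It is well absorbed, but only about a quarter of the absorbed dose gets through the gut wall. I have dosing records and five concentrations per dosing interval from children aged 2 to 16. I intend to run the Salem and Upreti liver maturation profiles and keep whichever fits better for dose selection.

Set intestinal CYP3A4 ontogeny yourself, and test it separately from the liver. In v20, Salem (profile 1) comes with a gut curve that starts below adult levels, while Upreti (profile 2) comes with no gut ontogeny. Your two runs would therefore differ in two organs.

Oral AUC = dose × fa × Fg × Fh / CL, where the fractions are those absorbed, escaping the gut and escaping hepatic first pass. With Fg near 0.25, exposure varies almost inversely with gut activity, so too little gut enzyme can make a reasonable liver function look wrong.

1. Select each liver profile and record the intestinal settings that appear.
2. Run both against three explicitly entered gut curves: maturing, flat and Upreti. For the last, copy the hepatic Upreti parameters into the intestinal ontogeny. Keep CYP3A5 ontogeny fixed in all six runs.
3. Export liver and gut abundance, Fg and clearance by age. More enzyme in either organ should lower AUC.
4. Calculate FE = predicted/observed for AUC, Cmax and trough. With your sparse sampling, take predicted Cmax at the observed peak time.
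5. Calculate bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). For the latter, up to 2 is acceptable and up to 1.25 is good.
6. Regress FE on age, and prefer low error with a slope near zero. If the better liver profile changes with the gut curve, report that your oral data cannot identify hepatic maturation.

Upreti in both organs is worth testing because it can remove much of the overprediction in young children. However, support is thin and results differ between labs, so judge it on your own data. Check troughs especially, as it may predict them too low. A better fit would not prove that children have more gut enzyme.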